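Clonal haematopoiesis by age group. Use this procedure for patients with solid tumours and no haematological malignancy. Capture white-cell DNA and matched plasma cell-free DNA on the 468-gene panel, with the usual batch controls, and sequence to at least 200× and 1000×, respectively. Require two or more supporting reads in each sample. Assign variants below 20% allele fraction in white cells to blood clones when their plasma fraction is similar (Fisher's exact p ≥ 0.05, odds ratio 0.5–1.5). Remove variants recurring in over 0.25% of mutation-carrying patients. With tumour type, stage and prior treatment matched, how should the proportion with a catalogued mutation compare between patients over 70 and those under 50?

The proportion with a catalogued mutation should be clearly higher in patients over 70 than in those under 50, probably by severalfold as a rough estimate. The absolute percentages will depend on the depth achieved and the variants retained.

Haematopoietic stem cells accumulate mutations throughout life, and those with a growth advantage, often involving DNMT3A, TET2 or ASXL1, can take decades to form detectable clones. Two reads at 200× correspond to an allele fraction of 1%, and many more older than younger people carry clones of that size or above. Because most plasma cell-free DNA comes from blood cells, these clones generally appear at similar fractions in both samples.

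Tumour mutations also appear in plasma, which raises the question of whether they could be mislabelled as blood clones. To pass, they would have to be present at a comparable fraction in white-cell DNA. A heterozygous variant at 1% requires about one cell in fifty to carry it, whereas circulating tumour cells are typically of the order of one per million white cells or fewer. Tumour DNA in residual plasma is likewise swamped by cellular DNA. A true tumour variant will therefore almost always fail either the white-cell read requirement or the odds-ratio limit. An occasional sequencing error might let one through, but with tumour type and stage matched, such errors should affect both groups similarly and would not create or erase the age difference.

The 20% ceiling excludes most germline variants, and the recurrence filter removes repeated artefacts. These steps also discard some large clones and true hotspots, lowering the totals without changing the direction of the comparison. With prior treatment also matched, the excess in patients over 70 can be read as the age-related rise in clonal haematopoiesis.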